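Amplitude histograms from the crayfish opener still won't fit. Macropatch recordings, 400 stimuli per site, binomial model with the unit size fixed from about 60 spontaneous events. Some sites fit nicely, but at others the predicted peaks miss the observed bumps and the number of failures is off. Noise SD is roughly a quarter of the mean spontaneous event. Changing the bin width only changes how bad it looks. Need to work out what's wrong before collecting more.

My first suspect is the fixed unit size. Peak spacing depends on that, whatever the binomial n and p, and any error multiplies at successive peaks. Sixty spontaneous events give only a rough estimate, biased upward if I miss small ones, and they may come from different synapses than the evoked quanta.

I'll refit the unbinned amplitudes by maximum likelihood with unit size free, using the spontaneous events as a check. Each peak needs the noise variance plus quantal variance proportional to its number of quanta. Leaving the peak weights free at first will separate a spacing problem from a release model problem.

Next I'll plot amplitude against trial number in blocks of 50 to 100. Shifting unit size suggests seal or electrode drift, while changing failures suggest changing release, so I should fit only stable stretches. Asynchronous quanta also sum poorly at the peak, so I'll try charge instead.

If spacing fits but the weights don't, unequal release probabilities across active zones are likely. I'll compare Poisson, binomial and nonuniform binomial fits, testing them against simulated datasets of 400 trials. Excess failures also call for checking that the nerve spike appears in every sweep.

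If the peaks remain unresolved, I'll count quanta directly in a cooled preparation at low frequency, logging seal resistance and collecting about 200 spontaneous events per site.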